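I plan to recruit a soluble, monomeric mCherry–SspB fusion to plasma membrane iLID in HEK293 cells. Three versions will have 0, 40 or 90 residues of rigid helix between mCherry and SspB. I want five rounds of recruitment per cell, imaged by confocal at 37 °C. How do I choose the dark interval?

A series of rigid spacers on one dimerizer brings membrane tethers to mind. When many links join two surfaces, longer ones probably engage over a wider patch and hold it collectively. In ER–plasma membrane tethers, longer spacers give faster-forming, larger contacts that clear more slowly and less completely, so each length needs its own recovery measurement.

That requires a second surface, though, and your cargo is a soluble monomer. Each molecule binds through one SspB and leaves independently. The helix merely holds the fluorophore further away, and has no contact patch to enlarge.

Choose the interval in the ordinary way. Pulse one construct, follow its return to the cytosol with 561 nm excitation, and allow about five half-times, generally a few minutes. Use that interval for all three.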